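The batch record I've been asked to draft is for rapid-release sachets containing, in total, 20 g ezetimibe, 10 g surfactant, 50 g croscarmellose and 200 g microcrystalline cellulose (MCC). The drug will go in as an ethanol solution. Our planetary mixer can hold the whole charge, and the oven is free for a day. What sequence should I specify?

A single charge would be convenient, but it would put a large mass of diluent through wetting and drying. Particles treated that way can bind into new structures, so a list of weights doesn't fix how the product dissolves.

Here MCC would make up most of the wet mass. Drying with it helps some drugs, but ezetimibe can end up behind even a dry blend. Neither high solubility nor low crystallinity would rule that out, and more surfactant might not rescue it. I could commit all 20 g to slow sachets.

My draft will have the drug and surfactant, in minimal ethanol, kneaded with only the 50 g of croscarmellose. After a day at 40 °C and sieving to 0.3–0.85 mm, the granules get their 200 g of MCC as a dry addition. That could give twice the early release. Because the effect isn't consistent from lab to lab, I'll first make three small pilots: this route, a dry blend, and the same formula dried with MCC and identically sieved. I'll sign the record once I've compared their ten-minute dissolution.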